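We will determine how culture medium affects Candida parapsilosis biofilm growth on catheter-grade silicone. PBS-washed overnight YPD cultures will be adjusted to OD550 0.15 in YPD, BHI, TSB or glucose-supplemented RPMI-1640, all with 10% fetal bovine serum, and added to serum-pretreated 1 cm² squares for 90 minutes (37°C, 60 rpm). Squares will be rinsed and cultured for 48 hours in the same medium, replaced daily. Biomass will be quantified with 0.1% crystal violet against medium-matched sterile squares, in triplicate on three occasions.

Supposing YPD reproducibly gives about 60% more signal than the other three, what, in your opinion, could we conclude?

Let's follow the cells from the inoculum. We wash away the old YPD and match the OD, blanking against each medium, so every square meets about the same number. Some attach and the rest leave in the rinse. Could unequal attachment explain our 60%? It could if the founders simply multiplied in proportion, but 60% is less than one doubling, and we allow 48 hours with fresh medium. Nutrients and space should limit growth by then, largely eroding a modest head start.

Next, daughter cells either stay in the biofilm or leave with the medium changes and washes, so we measure only what holds on. That is a reasonable definition of catheter biofilm. Finally, dye binds cells and matrix, but also silicone and serum protein. Our medium-matched sterile squares subtract that background. Living cells, dead cells and matrix all contribute to what remains, which suits a biomass question.

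We can therefore conclude that YPD supports more retained biofilm biomass than the other three media for this strain on serum-coated silicone at 48 hours, by about 60% in stain signal. That is the medium's overall effect, including any on attachment, and need not mean 60% more viable cells or faster growth.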